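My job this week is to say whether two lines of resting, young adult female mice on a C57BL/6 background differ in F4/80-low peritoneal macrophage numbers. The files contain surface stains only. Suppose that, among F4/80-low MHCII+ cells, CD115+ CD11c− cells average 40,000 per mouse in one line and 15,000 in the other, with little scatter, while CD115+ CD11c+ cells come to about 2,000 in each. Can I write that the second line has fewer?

Those CD115+ CD11c+ cells mix monocyte-derived macrophages with probable dendritic cells, so I would need intracellular RELMα to divide them if their identity could sway my answer. Here it cannot. Leaving them out gives 40,000 against 15,000, and putting them in gives 42,000 against 17,000, the same gap. Even assigning them oppositely in the two lines would move a difference of 25,000 by only 2,000. The surface markers are sufficient, and I will report that the second line has fewer F4/80-low macrophages.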